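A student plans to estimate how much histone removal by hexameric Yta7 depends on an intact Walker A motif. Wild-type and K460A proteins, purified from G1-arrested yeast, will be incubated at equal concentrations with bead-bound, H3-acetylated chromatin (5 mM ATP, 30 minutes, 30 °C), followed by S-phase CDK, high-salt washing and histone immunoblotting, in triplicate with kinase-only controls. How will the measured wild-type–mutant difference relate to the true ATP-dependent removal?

Let's start with what subtracting a Walker A mutant relies on. It works best for an enzyme with one kind of catalytic site, where the mutation stops turnover and the preparation contains only mutant protein. Yta7 has two AAA domains per subunit, so we might worry about a second motor. But K460 lies in the active first domain, and the second is degenerate and mainly structural, so we expect little turnover to survive.

Next, we're purifying a hexamer from its own host. If the native gene is still present, wild-type subunits could join mutant rings and shrink our difference. To matter, they would have to produce a sizeable population of working motors. With the usual overexpression of a tagged copy, they would be a small minority, and one good subunit among five dead ones is unlikely to drive a ring that pulls by sequential hydrolysis. We'd expect a slight underestimate at most.

Could K460A also weaken assembly or chromatin binding? It could, since Walker A mutations impair nucleotide binding, and that would matter if we were claiming a defect specifically in hydrolysis. Here, though, a motor that can't assemble and one that can't turn over both give zero ATP-dependent removal. We would overestimate only if Yta7 removed substantial histone without ATP and the mutant lost that ability too. Pulling histones out of intact nucleosomes is energetically costly, so that contribution should be small. Losses from salt and handling are shared by both arms and appear in the kinase-only controls.

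So we expect the wild-type–mutant difference to approximate the true ATP-dependent removal by Yta7 under these conditions. With Yta7 and ATP still present while S-CDK activates the G1 protein, wild type should lower the bead-bound histone signal, and K460A should stay close to the kinase-only level.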